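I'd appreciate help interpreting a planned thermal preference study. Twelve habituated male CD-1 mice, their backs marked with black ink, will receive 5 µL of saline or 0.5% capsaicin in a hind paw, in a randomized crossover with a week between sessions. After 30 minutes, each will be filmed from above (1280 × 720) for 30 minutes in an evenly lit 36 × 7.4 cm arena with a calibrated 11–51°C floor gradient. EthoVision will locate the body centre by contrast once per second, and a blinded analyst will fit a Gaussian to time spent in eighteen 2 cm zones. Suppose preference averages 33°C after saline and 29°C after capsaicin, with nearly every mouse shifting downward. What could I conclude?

What the camera gives us is the position of a contrasting patch. Assuming a linear gradient, we have about 1.1°C per centimetre, so 4°C means 3.6 cm, nearly two zones.

Could tracking produce that? Ink placement or shadows might displace the centre by roughly a centimetre, but we would need a much larger error that follows treatment in nearly every mouse. With even lighting and randomized order, fixed offsets cancel, and a guarding posture is too small a change. If capsaicin did nothing, we would see paired differences scattered around zero.

What else moves a mouse coolward? A sensitized paw would, but absorbed capsaicin can also trigger heat loss and cool seeking. We are injecting 25 µg, roughly 0.7 mg/kg, enough that a thermoregulatory contribution is possible. That bears on why the mice move, while leaving the shift itself intact.

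We can conclude that hind-paw capsaicin lowers preferred floor temperature by about 4°C in these males, 30–60 minutes after injection. That is consistent with heat hypersensitivity, although it is not a pain threshold measurement. To attribute it specifically to the paw, we would compare the same dose injected at a site that never touches the floor.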